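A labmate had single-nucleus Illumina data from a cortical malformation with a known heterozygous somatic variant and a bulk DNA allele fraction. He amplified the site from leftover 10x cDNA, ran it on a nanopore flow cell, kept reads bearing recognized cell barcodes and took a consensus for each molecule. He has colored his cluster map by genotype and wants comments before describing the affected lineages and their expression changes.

The map cannot yet support claims about lineage. A consensus corrects base errors without showing that a molecule really came from that nucleus, and this procedure can label far too many nuclei mutant. Chimeras and tag errors are plausible but untested explanations.

He should extract the barcode and UMI pairs that Illumina assigned to the target gene, retain only long reads matching those pairs, and genotype again. This strict set alone should decide which lineages carry the variant. It loses real molecules, so thinly covered lineages stay undecided. His original calls remain useful for expression comparisons inside established carrier types, provided the strict calls point the same way.

In either set, the mutant share should fall roughly between the bulk allele fraction and twice that value. If it is several times higher, he should demand more read and UMI support and look again.

He should not automatically delete mutant microglia that pass strict calling. Labs disagree about whether microglia carry these variants, so he should first check DNA, ideally from single nuclei.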